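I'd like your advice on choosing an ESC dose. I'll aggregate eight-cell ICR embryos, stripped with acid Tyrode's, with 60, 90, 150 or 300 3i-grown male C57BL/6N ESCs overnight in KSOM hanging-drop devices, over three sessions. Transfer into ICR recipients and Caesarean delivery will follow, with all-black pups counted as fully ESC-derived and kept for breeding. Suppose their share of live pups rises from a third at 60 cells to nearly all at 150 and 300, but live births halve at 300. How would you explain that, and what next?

ESCs added at the eight-cell stage compete with host cells for the epiblast, leaving the host to supply trophectoderm and primitive endoderm. More ESCs should therefore give more completely ESC-derived pups until the epiblast is saturated. Beyond that point, eight blastomeres must enclose and support an oversized cell mass, which can compromise cavitation, implantation and later development.

Acid Tyrode's, the device surface and the time in KSOM are shared by all groups, so they cannot readily explain a loss confined to 300 cells. The reagent that could track dose is carried-over 3i medium, whose FGF receptor and MEK inhibitors suppress the host's primitive endoderm. That would require a substantial fraction of their working concentration. Pelleting the cells and resuspending them in KSOM should dilute them by roughly a hundredfold, making this unlikely unless cells are added directly in 3i.

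An all-black coat also does not exclude host cells in the germline. However, coat and germ cells both come from the epiblast, so a host contribution invisible in the coat is usually small elsewhere. It would have to be large and frequent to alter the dose choice. Breeding to albino ICR females will reveal it, since ESC-derived sperm give pigmented pups and host-derived sperm give albinos.

The likeliest explanation is that epiblast takeover is nearly complete by 150 cells, while 300 adds developmental losses without further benefit. Use 150 cells, washed into KSOM, and judge performance by healthy all-black males per embryo transferred, which should be about twice the yield at 300. If refinement is worthwhile, compare 120 with 150 and record blastocyst formation and implantation sites at Caesarean delivery. Confirm that the black pups are male, as expected from this line, and test-mate the founders. Tissue genotyping is needed only if complete ESC origin is itself a claim to be made.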